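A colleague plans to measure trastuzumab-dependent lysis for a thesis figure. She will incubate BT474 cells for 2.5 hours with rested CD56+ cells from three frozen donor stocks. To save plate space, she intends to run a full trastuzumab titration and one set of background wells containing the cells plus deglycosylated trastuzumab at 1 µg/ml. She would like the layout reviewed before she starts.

She should change her background wells to effectors plus targets without antibody, and subtract that value within each donor. At 1 µg/ml, deglycosylated trastuzumab can trigger substantial killing by these cells, so her layout risks understating trastuzumab's effect across the whole curve. One preparation is known to do this, and hers may or may not. She should titrate it beside the parent in all three donors, adding effector-free wells, and label it a negative control only at doses where it stays at the antibody-free baseline while the parent kills.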